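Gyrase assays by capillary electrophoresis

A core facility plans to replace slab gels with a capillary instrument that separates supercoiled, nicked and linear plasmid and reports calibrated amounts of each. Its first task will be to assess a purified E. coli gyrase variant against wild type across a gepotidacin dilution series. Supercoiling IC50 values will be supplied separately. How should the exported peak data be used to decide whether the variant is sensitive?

Most analysts would first set each enzyme's largest nicked peak to 100% and compare the fitted midpoints. This hides a real failure, since resistant gyrase can lose most of its gepotidacin-induced cleavage while neither CC50 nor IC50 rises. Changing the detector does not alter that arithmetic.

Instead, run equal enzyme concentrations through to saturating drug. Convert each nicked peak to a percentage of input DNA and subtract the value for the same enzyme without drug. Compare these net plateaus, and report them together with the midpoints.

Is this sure to give the right answer? It reliably exposes a collapse in cleavage that midpoints miss. It does not prove the cause, which is probably reduced trapping of cleavage complexes but could partly be lower enzyme activity. A control worth trying is to match drug-free catalytic activities and remeasure net cleavage at saturation. Any remaining gap argues against a merely weak preparation. Nor is there an established size of drop that makes cells resistant.

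The facility should therefore report a collapse as evidence for resistance, and issue a sensitive call only when plateau and potency are both substantially retained.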